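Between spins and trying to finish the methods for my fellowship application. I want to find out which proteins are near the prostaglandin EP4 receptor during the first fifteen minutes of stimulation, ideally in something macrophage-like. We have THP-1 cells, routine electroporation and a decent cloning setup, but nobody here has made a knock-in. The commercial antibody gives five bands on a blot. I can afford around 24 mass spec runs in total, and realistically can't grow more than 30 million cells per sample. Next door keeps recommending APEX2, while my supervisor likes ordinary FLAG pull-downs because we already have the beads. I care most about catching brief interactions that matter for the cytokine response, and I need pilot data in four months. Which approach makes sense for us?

Go with APEX2, because its one-minute labelling catches brief encounters that FLAG pull-downs lose. Skip the knock-in and make a low-expressing lentiviral EP4-APEX2 THP-1 pool, including FLAG to bypass your antibody. Without lentivirus, electroporate a piggyBac version.

Spend two months confirming surface expression, cAMP signalling, suppression of LPS-induced TNF and biotinylation after PMA differentiation. Bulky C-terminal tags weaken some receptors' signalling, so compare full cAMP curves with similarly expressed untagged EP4, using cells with little endogenous EP4. Start labelling with 20 million cells, 500 µM biotin-phenol for 30 minutes and 1 mM peroxide for one minute. Check background in parental cells, since myeloid peroxidases can also label.

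Run vehicle, 2 and 15 minutes of EP4-selective agonist in quadruplicate, then the same conditions in triplicate with membrane-targeted APEX2, leaving three runs for parental controls.

If labelling or signalling fails, fall back on DSP-crosslinked pull-downs with N-terminal FLAG alone, checked the same way. Propose knockdowns to link the best hits to cytokine output.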